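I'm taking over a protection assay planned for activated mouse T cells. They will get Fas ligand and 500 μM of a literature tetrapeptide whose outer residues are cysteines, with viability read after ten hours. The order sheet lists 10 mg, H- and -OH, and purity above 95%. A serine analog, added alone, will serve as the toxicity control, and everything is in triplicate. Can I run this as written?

Two substitutions are being taken on trust: our peptide for the published one, and an analog for our peptide. Near-identical molecules are interchangeable only if the small difference between them has no bearing on the effect.

H- and -OH tell me that our termini are free. With cysteines in those positions, a peptide that shields lymphocytes in its capped form can seriously damage them. Nobody has pinned down the dose at which this starts, but I should assume that 500 μM will hurt. The toxicity control would miss it, because the serine version can be harmless even when uncapped. I would see healthy control wells and dead challenged wells, and report a safe peptide that simply fails to protect.

The assay will have to wait. I'll read the paper's synthesis details and change the order so that both peptides are N-acetylated and C-amidated, looking for Ac- and -NH2 on the certificates. After reduction with dithiothreitol for 30 minutes at 37°C, the cysteine peptide itself gets a titration without ligand, from 10 to 600 μM, at our cell density for ten hours with matched reductant. I'll calculate viability as 100 × (treated − blank)/(untreated − blank), and challenge cells only at doses scoring about 90 or more.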